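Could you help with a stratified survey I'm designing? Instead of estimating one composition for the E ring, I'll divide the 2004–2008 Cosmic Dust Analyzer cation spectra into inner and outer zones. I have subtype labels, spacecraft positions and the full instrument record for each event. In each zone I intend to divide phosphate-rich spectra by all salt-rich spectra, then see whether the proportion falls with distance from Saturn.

Make the comparison with two denominators. In these data, recognized phosphate-rich grains turn up mainly in recordings started by the impact charge, although most salt-rich recordings were started by an arriving ion species. Overall, the whole-class share is nearly three times lower than the impact-triggered share. If your zones have different mixes of trigger modes, that alone could resemble a radial trend.

1. Within each zone, tabulate subtype against trigger mode, and note what fraction of the salt-rich spectra are impact-triggered.
2. Calculate the whole-class phosphate share as you intended.
3. Take the zone's N impact-triggered salt-rich spectra and calculate their phosphate-rich fraction p, with standard error √[p(1−p)/N]. Show the raw counts too, since one or two grains cannot establish a trend.
4. Compare inner with outer once for each kind of share, keeping the denominator rule the same on both sides.

The impact-only count is not known to be closer to the truth, so plot both comparisons. Claim a decline with distance only if it exceeds the counting uncertainty in both.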